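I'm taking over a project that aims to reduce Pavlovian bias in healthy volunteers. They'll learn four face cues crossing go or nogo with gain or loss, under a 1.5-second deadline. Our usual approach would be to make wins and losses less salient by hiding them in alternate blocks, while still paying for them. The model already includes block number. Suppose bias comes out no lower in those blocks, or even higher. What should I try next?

Everyone will suggest that the later blocks suffer from accumulating fatigue, but the block-number term already allows for a steady drift.

I'm more interested in what we actually take away. We remove people's view of what their actions accomplish, and leave intact what the cues have come to mean. That could lower their sense of agency and give the cues more sway. It could also make them slower to commit to any action. Neither gives me a reason to expect less bias.

Our loss faces will go on threatening loss, and in this task they are where pressing mainly falls once feedback stops. Measured bias can climb by about 40% while overall accuracy gets slightly better. I wouldn't lean hard on that number, but a rise would be no sign of a faulty experiment. If I decided that the manipulation was too weak and hid even more outcomes, I could waste another sample.

So I'll reverse our prediction to a larger bias without feedback, and make reanalysis the next step. I'll plot all four conditions by block type, looking for worse go-to-avoid, better nogo-to-avoid, slightly better nogo-to-win and steady go-to-win. Then I'll refit with trial-level logistic regression, to see whether the increase depends on using percentages. To weigh caution against reduced control, I'll compare models that let go bias, Pavlovian weight or both change with block type, and add control ratings after each block in the next run.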